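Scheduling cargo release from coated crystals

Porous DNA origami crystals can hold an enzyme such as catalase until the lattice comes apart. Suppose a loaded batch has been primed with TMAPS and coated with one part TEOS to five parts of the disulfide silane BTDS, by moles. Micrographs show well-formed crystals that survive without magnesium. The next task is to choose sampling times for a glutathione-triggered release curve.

The usual approach assumes that a mostly cleavable feed makes a cleavable shell, but these crystals will probably stay intact. Even as the minor ingredient, TEOS can control the coating, probably by forming a permanent network before bulky BTDS is incorporated. A release curve would then describe leakage.

Remake the coating without TEOS first, using ample BTDS to offset its slow growth. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. Add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over about eight hours, and shake overnight.

Incubate portions with and without fresh 10 mM glutathione for three hours. Wash, then apply magnesium-free Tris-acetate-EDTA for at least three hours, including bare and TEOS-coated controls. Electron microscopy should show only bare and reduced BTDS crystals disintegrating. Then schedule samples across both reduction and chelation, since disassembly may await magnesium removal.

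Evidence on blends is narrow and laboratories' results differ, so test the original batch alongside.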